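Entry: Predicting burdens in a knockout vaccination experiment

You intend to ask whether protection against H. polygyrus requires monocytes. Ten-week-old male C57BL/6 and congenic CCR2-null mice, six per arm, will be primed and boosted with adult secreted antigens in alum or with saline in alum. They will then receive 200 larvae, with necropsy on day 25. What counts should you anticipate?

Most people would start all four arms and expect high counts in both control groups. However, the saline-alum knockouts develop intestinal bleeding and die or require euthanasia 7–9 days after challenge, leaving the interaction untestable. Immunised knockouts survive and eliminate their luminal worms. Enlarging the control arm only exposes more animals to a lethal challenge.

Run a small survival trial of both knockout arms with co-housed wild-type littermates instead. Continue for 14 days with humane endpoints, concentrating checks on days 6–10. If wild types become ill, review the dose and colony health.

When only unimmunised knockouts are affected, test immunised knockouts against immunised wild types, retaining wild-type controls to prove that the infection took. Inspect the gut wall for remaining live worms. If the vulnerable arm is essential, try sampling it with its comparators on days 5–6, which reports establishment only.

Do not assume that immunised mice are safe under clodronate, which can leave about two-thirds dead with haemorrhage after challenge. For every arm, record the numbers challenged and surviving beside the burden.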